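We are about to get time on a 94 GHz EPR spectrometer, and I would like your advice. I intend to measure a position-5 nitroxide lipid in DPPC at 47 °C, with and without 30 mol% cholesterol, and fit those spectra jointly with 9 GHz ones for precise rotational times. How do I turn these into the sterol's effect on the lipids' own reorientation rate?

Higher frequency still measures the nitroxide. In simulations of fluid DPPC, cholesterol slows it about twofold, while host carbon 5 gains considerable order but keeps almost the same effective time. Labs report conflicting results, so check yours.

Simulate both labelled samples at 47 °C. Compute second-rank orientational correlation functions for the normal to the nitroxide's two N–C bonds and the normal to carbon 5's two C–H bonds. Fit plateau order and decay time separately. If cholesterol changes the two times by factors that differ beyond error, don't assign your measured slowdown to the lipids.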